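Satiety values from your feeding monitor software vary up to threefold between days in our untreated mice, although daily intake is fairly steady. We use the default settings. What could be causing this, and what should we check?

The likeliest cause is the meal definition. Satiety ratio usually divides the following interval by meal size, ignoring food still in the gut, so nibbles and split meals swing it widely without changing daily intake.

1. Reanalyse several days with a minimum meal of 0.02 to 0.05 g and gaps of 5, 10 and 15 minutes. If values settle, fix those settings for the study.
2. Separate light and dark phases, since long daytime pauses dominate averages. Use medians, excluding unfinished intervals. Total interval divided by total intake merely inverts intake rate.
3. Inspect raw traces on extreme days for climbing, spillage or cage changes. Running a loaded, empty cage overnight will reveal false events.

Mice vary naturally too, so pool three to five days per animal. If the ratio stays erratic, report meal size and interval separately, and try regressing intervals on estimated gut fullness, carrying meals forward with emptying proportional to the square root of fullness. This is tentative in mice, so check that it predicts intervals better than the ratio.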